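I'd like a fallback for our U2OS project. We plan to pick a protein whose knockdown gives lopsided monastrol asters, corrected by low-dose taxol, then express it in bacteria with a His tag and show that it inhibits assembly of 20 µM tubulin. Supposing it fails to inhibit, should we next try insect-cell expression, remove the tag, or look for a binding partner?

All three options assume that the cell phenotype has told you which activity to find. When gain and loss of an activity can look alike, a failed confirmation may simply mean that you tested for the wrong one.

Your expectation of an inhibitor comes entirely from the asters. In HeLa cells, removing an assembly promoter can give the same taxol-correctable lopsidedness, by an unknown route. Findings elsewhere are mixed, so for U2OS this is only a possibility to test. Still, you might spend months repairing a perfectly active preparation.

The asters implicate your protein in spindle microtubule dynamics without settling its direction, so test for promotion first. Drop tubulin to 2.5–5 µM, where buffer and BSA controls don't assemble, and add 1 µM protein with 1 mM GTP at 37 °C. Monitor absorbance at 340 nm and look for filaments, since aggregates also scatter light. Alongside, measure spindle regrowth after an hour on ice, starting at time zero. If the protein drives polymerisation and its depletion slows regrowth, call it an assembly promoter.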